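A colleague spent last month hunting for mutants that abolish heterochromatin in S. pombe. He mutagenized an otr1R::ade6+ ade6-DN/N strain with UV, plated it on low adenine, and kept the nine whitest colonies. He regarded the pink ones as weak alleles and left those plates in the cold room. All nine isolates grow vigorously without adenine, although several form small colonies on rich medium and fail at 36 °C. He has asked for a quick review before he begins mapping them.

The detail that stands out is ade6-DN/N. In that background, clr4∆ colonies are distinctly pink despite having no H3K9 methylation. His expectation of white would suit ade6-m210, but here the mutants he wants are probably still in the cold room.

The sickly, heat-sensitive isolates fit chaperone defects, which can leave subtelomeric heterochromatin intact. Their vigor without adenine is no reassurance, since chaperone mutants outgrow clr4∆ on that medium. The others might affect transcription or have silenced a pigment gene such as ade5. Reporter RT-qPCR would show which are really desilenced.

He should postpone mapping and restreak the pinks on fresh plates with the parent and a clr4∆ strain carrying ade6-DN/N. After four days at 30 °C, he should keep whatever matches clr4∆. Not every lab sees the same color pattern, so this plating also tests whether the advice holds for him. Isolates that then show high tlh RNA and background H3K9me2 at both dg and tlh deserve mapping. The original nine are worth keeping only if he also wants noncanonical regulators.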